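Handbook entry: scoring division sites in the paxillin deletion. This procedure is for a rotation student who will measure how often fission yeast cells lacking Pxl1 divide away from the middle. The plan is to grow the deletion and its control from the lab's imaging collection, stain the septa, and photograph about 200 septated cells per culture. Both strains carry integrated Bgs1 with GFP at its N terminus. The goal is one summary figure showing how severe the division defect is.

1. Obtain the deletion and a wild type with untagged Bgs1 before growing anything. GFP-Bgs1 partially suppresses ring sliding and septation defects in pxl1Δ, so the imaging strain looks milder than the plain deletion. Having the fusion in the control does not correct this. Wild type has essentially no misplaced septa to rescue, and the gap between the strains shrinks.

2. Keep the tagged pair as an additional comparison, and use several independent isolates of all four genotypes. This shows how far the imaging strains depart from the untagged ones, and keeps one odd isolate from deciding the result.

3. Grow the cultures alike to early log phase and stain with Calcofluor White at 50 μg/ml. The dye reveals septa without any fusion protein.

4. For each singly septated cell, record its length L and the distance d from the septum to the nearest tip. Calculate percent offset as 100 × (L/2 − d)/L, which puts long and short cells on the same scale.

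5. Report the fraction with an offset above 10%. Expect about a third in untagged pxl1Δ and almost none in wild type. If your mutant value is far lower, recheck the genotype first.

6. Tally singly septated and multiseptated cells separately, because position alone misses part of the septation defect.

7. Describe the result as final septum position, since a still picture cannot show a ring moving. For movement, you can film Rlc1-RFP and GFP-Atb2 every three minutes at 28°C in 5 μg/ml Calcofluor White, again with untagged Bgs1.

8. Label every value with its Bgs1 allele. A number from the imaging pair alone is more likely than not to understate what Pxl1 contributes, and must be presented that way.

Build the summary figure from the untagged pair, and put the tagged pair in a separate, labeled panel.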